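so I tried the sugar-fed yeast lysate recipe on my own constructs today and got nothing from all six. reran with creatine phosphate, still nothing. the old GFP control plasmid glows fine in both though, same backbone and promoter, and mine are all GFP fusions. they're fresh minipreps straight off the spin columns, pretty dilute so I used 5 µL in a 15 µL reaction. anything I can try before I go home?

My best bet is that something in the minipreps is killing the reaction. RNase A from the resuspension buffer can carry through the columns, as can salt and ethanol, and your DNA makes up a third of the volume.

Set up these three reactions tonight, all at the same final volume:

- Run the old GFP plasmid with water as your reference.
- Run it with 5 µL of one new prep. If the glow disappears, the prep is inhibitory.
- Run it with 5 µL of elution buffer, in case the buffer itself is responsible, since EDTA in TE ties up magnesium.

While those run, clean up a couple of preps. Phenol/chloroform extract, follow with chloroform alone, then add a tenth volume of 3 M sodium acetate and 2.5 volumes of ethanol and leave them in the freezer. Tomorrow, spin, wash with 70% ethanol, dry and resuspend in a small volume so that 1 µL or so matches the control's DNA amount. Without phenol, use a PCR cleanup column and add RNase inhibitor to the reaction, since precipitation alone won't reliably remove RNase.

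If the mixed reaction glows normally, check whether you're simply adding much less DNA than in the control. After that, compare the 5′ UTRs and check the fusion reading frames.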